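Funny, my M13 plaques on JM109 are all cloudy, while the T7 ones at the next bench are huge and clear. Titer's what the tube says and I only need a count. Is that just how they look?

Yes, that is just how they look. T7 bursts its host and leaves big clear holes, whereas M13 is released from living cells and only slows their growth, so each plaque is a thinner patch of lawn. With the titer matching the tube, nothing needs fixing.

Count every cloudy spot on a plate with roughly 30 to 300 plaques, then divide by the volume plated in ml and by the dilution to get PFU per ml. They are easiest to see against a dark background with light from the side. Dot them on the base as you go, and count after one night at 37 °C, since they can get harder to see with longer incubation.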